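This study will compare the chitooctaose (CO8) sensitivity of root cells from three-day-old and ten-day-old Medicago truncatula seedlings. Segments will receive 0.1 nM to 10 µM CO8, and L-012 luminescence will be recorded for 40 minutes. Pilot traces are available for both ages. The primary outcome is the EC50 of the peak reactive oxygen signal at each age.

The primary analysis will use wells given 1 mM acetazolamide both for 30 minutes beforehand and throughout CO8 exposure. Without this chitinase inhibitor, about half the elicitor can vanish in 10 minutes, weakening the burst and letting differences in digestion pass for differences in sensitivity. Solvent-matched wells will provide secondary curves. Each series will have its own blank subtracted and its own Hill curve fitted, with a free maximum. All EC50 values will be reported as apparent because protection is incomplete, and no particular shift will be assumed.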